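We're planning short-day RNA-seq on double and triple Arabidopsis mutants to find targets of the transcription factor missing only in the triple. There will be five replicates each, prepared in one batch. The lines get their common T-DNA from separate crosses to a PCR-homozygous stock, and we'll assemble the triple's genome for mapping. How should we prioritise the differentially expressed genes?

Batch effects would be the usual concern, but your libraries will be prepared together.

What catches my eye is one genome standing in for two lineages. Independent descent can leave relatives with different DNA around a shared marker, and a contrast between them includes those differences too. If the double has duplicated genes near the T-DNA, they may read higher there, and you'd list them as targets that your factor activates.

Such large flanking differences do occur between lines from one homozygous stock, probably because it was mixed, and can escape both PCR and routine inspection of the plants. The triple's assembly therefore speaks only for the triple.

Before ranking anything, obtain genomic long reads from the double as well, using the RNA-seq generation. Assemble its locus and compare normalised depth over several hundred kilobases on each side. Then plot expression changes by position. A raised block over increased DNA depth suggests dosage, so withhold those candidates, and retest the remaining hits in lines rebuilt with an independent allele of the shared gene.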